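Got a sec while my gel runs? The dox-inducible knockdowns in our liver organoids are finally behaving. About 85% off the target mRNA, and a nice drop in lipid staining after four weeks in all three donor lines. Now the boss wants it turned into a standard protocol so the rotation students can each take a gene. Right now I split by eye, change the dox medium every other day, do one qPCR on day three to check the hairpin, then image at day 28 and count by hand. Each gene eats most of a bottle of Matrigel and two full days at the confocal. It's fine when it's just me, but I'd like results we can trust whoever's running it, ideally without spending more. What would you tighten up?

The biggest gap is that you check knockdown on day 3 but score on day 28. Hairpins can silence and poorly expressing cells can take over, so a student's negative could just mean lost knockdown.

1. Add qPCR at days 14 and 28, using spare material from splits, plus endpoint protein where possible. Set a pass mark beforehand, such as 70% knockdown.
2. Use two hairpins per gene, each with and without dox. Include a non-targeting hairpin and your proven one in every batch, since dox itself can affect metabolism.
3. Split on fixed days, seed counted cells or fragments, and set a passage window, because density and size affect lipid.
4. Fix the dox dose, use frozen single-use aliquots, and keep the time from last feed to fixation constant.
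5. Move to 5 to 10 µL domes in 96-well imaging plates for the final passage, with one Matrigel lot and PBS in the edge wells. That helps pay for the controls.
6. Save one set of low-magnification imaging settings and measure lipid area per nucleus in Fiji or CellProfiler, using coded filenames. Validate it against your hand counts, and treat donors as the biological replicates.

Have each student reproduce your result first. It's also worth imaging once at day 14, since a clear effect there could halve the culture time.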